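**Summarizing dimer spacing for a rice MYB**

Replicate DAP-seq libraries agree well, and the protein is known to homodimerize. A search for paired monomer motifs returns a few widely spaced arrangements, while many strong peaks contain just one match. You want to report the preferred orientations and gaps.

Reporting only wide arrangements could omit the commonest dimeric site. Some apparent single matches may adjoin a second half that, at gaps around 0–1 bp, no longer resembles the consensus. Derive whole-site matrices from long-insert, high-throughput SELEX with full-length protein, letting both halves vary. Compare hits in real and shuffled peaks at p = 0.00001, then change the altered half's informative bases and rescan. A steep loss of matches supports its contribution. Few such sites are well validated, so confirm yours by gel shift beside a single-site probe.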